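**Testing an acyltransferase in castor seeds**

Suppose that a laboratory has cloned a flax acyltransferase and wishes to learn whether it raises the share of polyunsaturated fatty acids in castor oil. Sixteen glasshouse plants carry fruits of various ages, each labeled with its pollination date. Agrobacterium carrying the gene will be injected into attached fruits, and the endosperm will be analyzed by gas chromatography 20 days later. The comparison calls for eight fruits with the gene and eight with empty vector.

Select fruits about 40 days past pollination, the peak of oil synthesis. Earlier treatment seems to offer the enzyme more oil to act on, but injection at 20–30 days causes almost every seed to abort before sampling. Deliver a dilute suspension into the endosperm, piercing the seed a second time to relieve pressure. Allow for 50–60% loss despite these precautions: eight survivors require twenty injected fruits, and more if some fail to express. Because this timing has limited support, dissect spare fruits first to verify that they are accumulating oil and have not begun drying.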